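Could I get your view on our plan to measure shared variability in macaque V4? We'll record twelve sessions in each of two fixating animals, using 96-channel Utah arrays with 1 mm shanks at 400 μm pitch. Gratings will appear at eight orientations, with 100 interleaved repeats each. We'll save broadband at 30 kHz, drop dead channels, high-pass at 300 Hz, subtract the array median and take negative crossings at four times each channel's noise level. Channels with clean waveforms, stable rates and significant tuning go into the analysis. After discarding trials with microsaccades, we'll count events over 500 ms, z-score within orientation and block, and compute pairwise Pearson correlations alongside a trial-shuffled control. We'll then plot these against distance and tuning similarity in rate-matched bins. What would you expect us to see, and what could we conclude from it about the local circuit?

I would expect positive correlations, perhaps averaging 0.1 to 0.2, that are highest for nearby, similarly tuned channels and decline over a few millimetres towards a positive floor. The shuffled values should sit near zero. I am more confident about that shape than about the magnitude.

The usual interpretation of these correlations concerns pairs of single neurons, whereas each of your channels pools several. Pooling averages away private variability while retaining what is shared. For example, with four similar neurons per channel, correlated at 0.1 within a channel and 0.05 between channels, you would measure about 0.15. That calculation assumes every crossing is a spike. Could anything else push two electrodes over threshold together? The median removes what the whole array shares, but background voltage common to one patch survives. It could add the same events to nearby channels, inflating correlations and producing a decline with distance. Mostly genuine channels would still look clean and tuned, and shuffling would erase both kinds of correlation alike.

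I cannot tell how large this is on your arrays, but timing should show it. For each pair, count crossings coinciding within ±0.5 ms, where chance is about 3% at 30 spikes/s. If the excess is widespread, estimate the channel covariance from spike-free broadband, whiten across channels and detect again, comparing the curves at matched rates.

Record as planned, and interpret only the trends that remain once coincidences are near chance. Those would show that multiunit variability is organised by distance and tuning, without separating local connections from shared input.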